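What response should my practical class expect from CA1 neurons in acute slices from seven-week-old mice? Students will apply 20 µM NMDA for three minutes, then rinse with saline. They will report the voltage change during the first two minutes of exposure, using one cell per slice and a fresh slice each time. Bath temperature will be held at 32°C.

Best answer: Temperature differences between rigs would normally worry me, but yours are controlled.

The plan does resemble a risky one, in which rinsing must halt a response that can sustain itself on leftover drug. After this dose, some neurons never repolarize, probably because lingering NMDA acts on receptors relieved of magnesium block. Hour-long plasticity experiments therefore end the pulse with five minutes of the antagonist APV at 100 µM.

To distort a result, however, that failure must precede a measurement. Your students finish measuring before rinsing starts, and never reuse the slice. Some cells may well fail afterwards without changing any reported value. Expect strong depolarization, usually with firing, and use the ordinary rinse as planned.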